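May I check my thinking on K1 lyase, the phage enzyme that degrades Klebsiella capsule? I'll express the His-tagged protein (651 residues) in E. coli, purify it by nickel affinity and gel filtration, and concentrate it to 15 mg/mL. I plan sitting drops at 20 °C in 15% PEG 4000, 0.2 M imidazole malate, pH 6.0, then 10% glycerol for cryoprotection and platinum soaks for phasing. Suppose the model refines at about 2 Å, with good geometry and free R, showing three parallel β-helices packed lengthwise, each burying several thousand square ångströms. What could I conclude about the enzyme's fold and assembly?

The main question is whether the crystal could impose this structure. A typical lattice contact buries a few hundred square ångströms, whereas each subunit here buries several thousand, roughly ten times more. A 651-residue β-helical protein is also held by hundreds of backbone hydrogen bonds. Packing could move loops or termini, but is very unlikely to create the fold or a lengthwise three-chain bundle.

The solution conditions are similarly mild. At roughly 70 kDa per chain, 15 mg/mL is about 0.2 mM, enough to populate weak associations, but interfaces this extensive usually hold at far lower concentrations. PEG, pH 6.0 and 10% glycerol are not denaturing, and platinum generally binds a few exposed side chains. Serious soaking or freezing damage would be hard to reconcile with 2 Å data and a good free R.

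The sound conclusion is that K1 lyase adopts a parallel β-helix fold and forms a homotrimer of roughly 210 kDa, the architecture typical of phage tailspike depolymerases. It is very likely the biological assembly, and the planned gel filtration offers a rough cross-check, although an elongated trimer may elute early. The structure alone would not establish the catalytic residues or show that activity requires trimerization.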